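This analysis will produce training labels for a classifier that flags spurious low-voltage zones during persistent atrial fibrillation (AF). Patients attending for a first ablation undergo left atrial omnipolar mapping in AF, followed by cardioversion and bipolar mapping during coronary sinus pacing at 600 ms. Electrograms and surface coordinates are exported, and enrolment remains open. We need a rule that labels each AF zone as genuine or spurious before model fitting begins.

The natural first choice is to label a zone spurious whenever it disappears at 600 ms. Most of those labels, perhaps nine in ten, would be wrong. Cardioversion and slow pacing change rate as well as rhythm, and some tissue loses voltage only when driven quickly. The classifier would learn to discard that tissue.

We will therefore add a 250 ms bipolar map before ablation, with unchanged catheter, settings, pacing site and density. Operators will accept only 1:1 capture and pause for hypotension. After pairing points within 3 mm along the surface, we will label AF zones using a 0.5 mV cutoff throughout:

- Fixed zones remain low at 600 ms.
- Functional zones are normal at 600 ms but low at 250 ms.
- Unconfirmed zones are normal at both rates.

In existing cases without a fast map, zones that disappeared are indeterminate and will be withheld from training. Patients needing slower pacing will be analysed separately. Because supporting evidence is limited, we will test label stability under different overlap requirements. Predictions will describe reproducibility and will not establish ablation targets.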